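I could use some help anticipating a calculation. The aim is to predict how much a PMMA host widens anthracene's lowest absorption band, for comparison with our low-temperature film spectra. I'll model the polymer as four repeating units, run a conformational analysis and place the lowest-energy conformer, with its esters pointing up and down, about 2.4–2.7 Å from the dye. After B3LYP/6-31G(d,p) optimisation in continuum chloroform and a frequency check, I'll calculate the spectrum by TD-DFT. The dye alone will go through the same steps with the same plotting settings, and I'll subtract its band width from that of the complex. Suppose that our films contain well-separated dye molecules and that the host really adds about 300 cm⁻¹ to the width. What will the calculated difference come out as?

It is tempting to expect about 300 cm⁻¹, since one calculation includes the host and the other does not. That requires the calculation to contain whatever causes the broadening.

The single conformer is where this fails. In a cold PMMA glass, each anthracene is frozen among a different arrangement of esters and backbone, so each absorbs at a slightly different energy. That spread is the main source of the added width. One optimised complex represents one site, and TD-DFT gives it one vertical energy for the lowest transition. The oligomer can shift that line and change its intensity, but it cannot turn it into a distribution. Continuum chloroform supplies only an average environment, and the frequency check adds no vibronic structure.

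The width you see will therefore be the one assigned by the plotting program, which is the same for both spectra. Any small residual would come from overlap with neighbouring transitions or from measuring in wavelength.

To estimate the real broadening, sample roughly a hundred or more dye sites from simulated PMMA glasses, calculate each excitation energy with its surroundings retained, and convolve the distribution with the isolated dye's vibronic spectrum. Avoid relaxing all the sites to the same minimum.

As planned, the calculated difference will be essentially zero, even though the host really adds 300 cm⁻¹.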